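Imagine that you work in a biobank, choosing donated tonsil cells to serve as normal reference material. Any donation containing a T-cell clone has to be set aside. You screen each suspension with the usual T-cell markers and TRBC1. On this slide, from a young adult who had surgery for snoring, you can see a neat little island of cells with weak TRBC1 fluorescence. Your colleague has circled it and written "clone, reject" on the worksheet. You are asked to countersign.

Write "indeterminate" instead. When TRBC1 is used alone, islands like this often appear as artefacts in benign samples. Circling similarly stained cells cannot prove that they share an ancestor, although a clone remains possible. So take another aliquot and put TRBC1 and TRBC2 antibodies in the same tube. Leave out γδ cells, choose your population by its other markers, and collect at least 200 events. Check that the background cells separate properly, then ask whether either isoform exceeds 85%. You need that result, or an independent clonality assay, before writing "clone".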